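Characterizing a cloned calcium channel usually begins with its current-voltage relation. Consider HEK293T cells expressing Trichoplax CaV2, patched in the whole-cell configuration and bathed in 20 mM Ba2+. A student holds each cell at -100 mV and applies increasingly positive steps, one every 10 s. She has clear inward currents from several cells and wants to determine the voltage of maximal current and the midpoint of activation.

This channel requires a 50 ms prepulse to -200 mV immediately before every test step. Without it, the Ba2+ current shrinks from pulse to pulse, even with 60 s rests at -100 mV. An ascending series therefore underestimates its later points, probably pulling both the peak and the midpoint negative. The student should record her curves again.

Each sweep begins with a short baseline at -100 mV, moves to -200 mV for 50 ms, and jumps directly to a test voltage between -50 and +80 mV. Try 200 ms steps so that the current can peak, then return to -100 mV for 30 s. Shorten that rest only if repeated responses remain constant.

To verify the protocol, repeat a +10 mV step with and without the prepulse and plot amplitude against pulse number. The prepulse should level the plot. Monitor leak, because strong hyperpolarization stresses seals. Expect maximal current near 0 mV and half-activation near -10 mV. The mechanism of the decay is unknown, and these settings, though effective, may not be optimal.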